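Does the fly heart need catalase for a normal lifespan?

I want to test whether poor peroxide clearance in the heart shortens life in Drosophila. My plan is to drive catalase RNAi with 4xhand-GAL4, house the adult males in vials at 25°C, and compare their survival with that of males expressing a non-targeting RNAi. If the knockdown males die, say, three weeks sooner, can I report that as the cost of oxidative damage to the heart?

Best answer: That cross alone won't support the claim, because 4xhand-GAL4 also acts outside the heart. When it knocks down Stim or Orai, many adults have blistered or torn wings, and carrying those wings causes much of the early death in males kept in vials at 25°C. Cutting the wings off removes more than half of the lifespan deficit. The damage probably comes from failure of the wing hearts, small pumps needed for wing maturation that express hand but not tinman.

Whether catalase knockdown does the same is untested, so build a check into your experiment.

1. Cross both the catalase RNAi and the non-targeting RNAi to 4xhand-GAL4. Make the same two crosses with tinC-GAL4, which you need for a cardiac claim however the wings turn out.
2. Examine the newly eclosed flies for blisters and tears. If the wings are normal, clipping is probably unnecessary, and you can leave everyone intact.
3. If the wings are damaged, split both knockdown and control males into winged and wingless cohorts, clipping on the day of eclosion. Controls must be clipped too, so that the operation is not confused with the genotype. Treat the tinC-GAL4 flies likewise.
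4. Use 20–30 males per group, with up to ten per vial at 25°C. Score deaths and move survivors to fresh food every three days, and collect three independent survival curves.
5. Calculate each deficit as control lifespan minus knockdown lifespan, always within one driver and one wing treatment.

If damaged wings are killing your flies, expect a smaller deficit in the wingless pair, and report that smaller figure. Set up all four crosses now, inspect the first adults on the day they emerge, and attribute a deficit to the heart only if tinC-GAL4 knockdown shortens life as well.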